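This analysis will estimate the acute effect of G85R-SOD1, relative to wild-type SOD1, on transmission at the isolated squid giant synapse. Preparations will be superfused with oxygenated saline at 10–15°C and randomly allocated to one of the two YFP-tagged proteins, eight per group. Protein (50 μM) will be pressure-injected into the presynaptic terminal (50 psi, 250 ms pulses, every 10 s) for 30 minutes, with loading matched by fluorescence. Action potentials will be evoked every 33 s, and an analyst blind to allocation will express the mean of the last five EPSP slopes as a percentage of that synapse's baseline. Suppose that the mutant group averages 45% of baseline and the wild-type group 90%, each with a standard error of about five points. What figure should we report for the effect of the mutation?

The wild-type group ends at 90% of baseline, so some decline occurs without the mutation. Thirty minutes of pressure injection, the added protein and ordinary rundown of an isolated synapse could each contribute. These would bias the comparison only if they differed between groups, and both groups share the injection schedule, tag, stimulation and recording period, with matched loading and random allocation. The wild-type value therefore accounts for them, and a buffer group is not needed to estimate the effect of G85R relative to wild type. The mutant's full 55-point fall from baseline will not be attributed to the mutation.

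The primary estimate will be the difference between group means, with each synapse counted once: 45% minus 90%, or −45 percentage points. Combining the two independent standard errors of about five points gives a standard error of about seven. With roughly 14 degrees of freedom, the 95% confidence interval extends about 15 points on either side. Individual synapse values will be plotted alongside the means.

We will report that, after 30 minutes of injection, G85R-SOD1 reduced baseline-normalized EPSP slope by 45 percentage points relative to wild-type SOD1 (approximate 95% confidence interval, 30 to 60 points; eight synapses per group). Expressed as a ratio, the normalized slope with the mutant was half that with wild type.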